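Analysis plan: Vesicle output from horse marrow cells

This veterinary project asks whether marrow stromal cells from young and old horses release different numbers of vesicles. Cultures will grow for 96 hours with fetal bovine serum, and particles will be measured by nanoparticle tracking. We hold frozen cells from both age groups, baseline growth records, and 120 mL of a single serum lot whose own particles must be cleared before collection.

We will avoid 100 kDa ultrafiltration because it depletes proteins and growth factors, which can restrict proliferation even at 10% serum. Polyethylene glycol (PEG) offers comparable clearance with about four times as much protein remaining.

The lot will receive 30 mL of sterile 50% w/v PEG 6000, stand overnight at 4°C, and be spun at 1,500 × g for 30 minutes. Its sterile-filtered supernatant will make up 5% of the medium.

Suitability for horse cells is unproven, and viability can conceal slow growth. Both age groups will therefore first have their 96-hour proliferation checked against untreated serum.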